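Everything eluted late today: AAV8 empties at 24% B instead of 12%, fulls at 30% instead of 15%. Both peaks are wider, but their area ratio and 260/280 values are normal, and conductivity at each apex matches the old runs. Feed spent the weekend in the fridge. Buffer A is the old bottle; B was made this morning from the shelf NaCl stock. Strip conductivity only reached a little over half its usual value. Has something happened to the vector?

Your vector is almost certainly fine. Today's buffer B has about half the salt it should. Both peaks needed twice the %B but eluted at their usual conductivity, and the strip was correspondingly low. That also halves the gradient slope, which explains the wider peaks.

Measure B directly on a conductivity meter to find the cause:

1. If it reads low, as I expect, either too little stock went in or the stock is weaker than you assumed. Check the label and your arithmetic, then compare a dilution of the stock with freshly weighed NaCl at the same nominal concentration. Remake B from solid, and flag the stock if it's wrong.
2. If it reads normal, the system is underdelivering B. Purge that line, check the inlet filter and run 100% B through the bypass. A reading that stays low points to the pump or proportioning valve.

Today's full fractions should be usable, so pool by 260/280 as usual and expect a larger volume. Repeat the strip with correct buffer before the next load, since the weak one may have left material behind. Writing the expected conductivity on the recipe will catch this next time.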